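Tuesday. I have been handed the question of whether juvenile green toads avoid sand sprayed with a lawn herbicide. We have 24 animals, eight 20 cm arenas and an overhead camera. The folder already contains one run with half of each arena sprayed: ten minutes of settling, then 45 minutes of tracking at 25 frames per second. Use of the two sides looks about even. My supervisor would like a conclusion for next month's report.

First I need to rerun this for about 24 hours, with infrared overnight. Some toads barely move at first, and a preference for resting on clean sand takes time to appear. An even split now could precede strong avoidance, and the existing confidence interval says nothing about those later hours. Adding animals to the short test would not help.

I can save work by scoring one frame every 15 minutes, which should barely change mean occupancy, though a marginal effect might lose significance. I'll use all 24 toads, omit the middle 2.5 cm, and calculate 100 × treated counts / (treated counts + clean counts) for each. Those percentages go into a Wilcoxon signed-rank test against 50%.

Support for a full day rests on one species, and the minimum is unknown, so I'll check visits to both sides and plot hourly and cumulative occupancy. If the estimate keeps drifting, I'll record longer.

For now, my draft will say: "No avoidance was detected within 45 minutes, which was too short to establish whether this herbicide is avoided."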